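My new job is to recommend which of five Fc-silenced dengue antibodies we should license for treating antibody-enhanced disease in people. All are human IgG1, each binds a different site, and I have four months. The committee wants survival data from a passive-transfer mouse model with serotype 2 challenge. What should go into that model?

The obstacle these drugs must overcome is one that I supply. If overcoming it means competing for binding sites, its composition could settle the outcome as much as drug quality does.

That obstacle is the enhancing serum. Antibodies that lose against mouse serum can protect against human serum, probably because the repertoires differ. The evidence is modest, but taking the handy mouse stock could have me advising against a good purchase.

I'll rest any rejection on human sera, from at least two donors with primary infections of other serotypes. For an early indication, I'll measure suppression of each serum's enhancement on K562 cells. Across five sites, that should tell me more than the suppliers' neutralization and avidity figures. Then I'll pilot serum doses and run all five in mice against each donor. Before reporting, I'll require that nonimmune-serum and positive-control animals survive, and that enhanced animals given nonbinding antibody reach humane endpoints.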